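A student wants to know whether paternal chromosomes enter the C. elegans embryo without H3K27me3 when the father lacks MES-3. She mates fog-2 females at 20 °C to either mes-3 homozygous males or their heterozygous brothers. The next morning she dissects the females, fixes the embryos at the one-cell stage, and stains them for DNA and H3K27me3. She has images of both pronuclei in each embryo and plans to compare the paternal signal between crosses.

The choice of female matters when the outcome is offspring sterility. Sterility from unmarked sperm reportedly requires mes-3/+; fem-2(ts) mothers, feminized at 24 °C, and is known to appear in broods reared at 15 °C. These embryos, however, are fixed at one cell. The measurement concerns what the sperm delivered, and fog-2 serves only to guarantee cross-progeny. The planned comparison is therefore sound. Subtract background, divide each paternal signal by the maternal signal in the same embryo, and compare these ratios between the two kinds of father.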